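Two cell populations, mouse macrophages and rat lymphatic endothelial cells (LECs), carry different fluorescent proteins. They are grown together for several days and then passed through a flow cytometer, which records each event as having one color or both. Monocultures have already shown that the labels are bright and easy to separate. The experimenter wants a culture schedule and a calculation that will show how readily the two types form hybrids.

A two-color event comes from fusion, engulfment or two cells passing the laser together. Fusion must therefore be common enough to stand above the other sources, and that depends chiefly on the medium. With routine feeding in 10% fetal bovine serum (FBS), hybrids are rare. Without serum, expect up to roughly a third of LEC-labeled cells to carry both colors. Withdrawal may imitate tissue stress, though this is unproven. It follows that serum should be supplied only while the cells attach.

1. Fusion needs contact, so seed about 20,000 RAW264.7 macrophages and 50,000 LECs per well of a 12-well plate in 1 mL DMEM with 5% FBS, adjusting until they touch. Marrow cells first need three days of CSF-1 and three of CSF-1 plus IL-4 or IL-10, each at 10 ng/mL, and are seeded 1:1 in 10% FBS.
2. Serum must then be removed. After overnight attachment, wash three times with calcium- and magnesium-free DPBS.
3. Add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free bovine serum albumin, without serum or endothelial growth factors. This is day zero.
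4. Hybrids accumulate gradually, so sample parallel wells daily through day five. If the medium acidifies, replace part with the same recipe in every serum-free well.
5. Gate on live singlets and calculate 100 × double-positive cells / all LEC-labeled cells.
6. Starved LECs can die and be eaten, inflating that figure. Follow viability in starved monocultures, mix monocultures at harvest for background, and look for both labels throughout a cytoplasm containing multiple intact nuclei.
7. Keep a 10% FBS co-culture as the negative control. The TLR4 inhibitor TAK-242 at 10 µM should remove most of the serum-free RAW264.7 signal.

The result describes fusion capacity under stress and gives no rate for tissue. Support comes from just one rat LEC line, so pilot your own.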